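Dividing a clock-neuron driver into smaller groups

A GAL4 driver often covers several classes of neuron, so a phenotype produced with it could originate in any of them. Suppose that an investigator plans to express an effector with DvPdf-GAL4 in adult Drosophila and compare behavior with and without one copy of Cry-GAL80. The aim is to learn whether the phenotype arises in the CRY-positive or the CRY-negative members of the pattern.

The promoter on a GAL80 transgene is not a sufficient guide to which cells it subtracts. Here, repression succeeds in two evening cells per hemisphere, the fifth s-LNv and the CRY-positive LNd. Reporter expression persists in the PDF-positive s-LNvs, although these too are generally held to express CRY.

Begin by imaging the precise genotype and copy number next to the driver alone. Co-stain for PDF, keep settings identical and unsaturated, and examine both somata and projections.

A phenotype that persists with Cry-GAL80 could still come from the PDF-positive s-LNvs. To exclude them, the first measure is to add Pdf-GAL80 and image the resulting flies.

A phenotype that disappears also needs a control, because visible GFP leaves open the possibility of partial repression in PDF neurons. Repeat the manipulation with Pdf-GAL80 in place of Cry-GAL80. If the phenotype survives that substitution, the evidence points to the two CRY-positive evening cells.

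In reporting the experiment, include the PDF-positive s-LNvs among the targeted neurons unless their expression has been shown to be absent.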